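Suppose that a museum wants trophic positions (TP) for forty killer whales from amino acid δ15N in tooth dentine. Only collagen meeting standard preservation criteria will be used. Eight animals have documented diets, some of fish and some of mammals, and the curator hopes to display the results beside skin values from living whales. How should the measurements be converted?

Decay is the obvious fear with old teeth, but the preservation screen deals with it. The harder matter is that any available equation brings constants from other material. When enrichment per feeding step differs from the assumed amount, or the supposedly steady reference shifts with diet, estimates can be wrong in both size and order.

In killer whale skin, the usual glutamic acid–phenylalanine equation reads about two levels low, partly because phenylalanine seems to rise with diet. Proline gives plausible values in Norwegian skin, but results elsewhere are mixed and species can be misranked. Limited evidence from dentine suggests that mammal-eaters can even fall below fish-eaters, so the display could show the order backwards.

Begin with the eight documented animals. Calculate TP = 1 + (Pro − Phe − 3.1)/4.5, and compare each result with one plus the diet-weighted mean TP of its prey. If values miss badly or the groups are reversed, do not use the formula. Otherwise, compare dentine only with dentine from the same population, leaving skin off that scale. For finer distinctions, try clustering multi-amino-acid profiles, labelled by known diets. Threonine can be informative in teeth, but cannot be relied on for the skin.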